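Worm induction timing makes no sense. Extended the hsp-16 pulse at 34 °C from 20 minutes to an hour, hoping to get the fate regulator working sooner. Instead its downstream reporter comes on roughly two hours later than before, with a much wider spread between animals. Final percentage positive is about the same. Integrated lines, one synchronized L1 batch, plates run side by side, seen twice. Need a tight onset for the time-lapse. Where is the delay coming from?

The delay most likely comes from the longer heat shock itself. An hour at 34 °C suppresses general transcription, splicing and translation and stalls L1 development. You may make more transgene RNA, but the protein and its downstream response have to wait for recovery, which varies between animals. The unchanged final percentage suggests that 20 minutes already gave enough regulator. If you count from the start of heating, 40 minutes of the delay could simply be the extra time at temperature.

Go back to 20 minutes and compare it with 10 and 15 minutes at 34 °C and 20 minutes at 33 °C. Take the mildest pulse that keeps the full response. Agar warms slowly, so for a sharper onset, shock the worms in about 50 µl of M9 in PCR tubes in a thermocycler, return them to 20 °C and put them straight onto food. Include a 5 minute pulse in that format, because it delivers more heat than the same time on a plate.

The less likely explanation is that excess regulator interferes with its own target. To distinguish these, give both pulses to your line and to animals without the inducible transgene, and time a landmark such as the first seam cell division. A similar delay in both points to heat. If development stays on schedule, check the regulator by tag or antibody. Late protein still points to recovery, whereas prompt, abundant protein with a late reporter suggests a dose effect. A shorter pulse helps either way.

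For the time-lapse, collect larvae from a hatch window of an hour or less and keep the time on food before the shock constant. Run a pilot under your actual mounting conditions, imaging every 10 minutes from about an hour before the expected onset. If short pulses prove too weak, try two separated by an hour of recovery, accepting a less defined start. If you need earlier detection, smFISH for the reporter transcript avoids the wait for fluorophore maturation.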